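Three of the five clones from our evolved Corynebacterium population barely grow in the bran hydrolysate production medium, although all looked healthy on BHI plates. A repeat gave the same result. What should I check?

My best bet is that your population is mixed and those three clones are less tolerant. Sensitive cells can persist while their neighbours detoxify the hydrolysate, and BHI plates don't select against them. Next most likely is a nutritional defect, since clones that lived on amino acids or vitamins from their neighbours would also look healthy on BHI. The third possibility is that they cope poorly with the jump from rich medium.

To separate these, grow all five clones, the parent and the population in glucose minimal medium such as CGXII with biotin, and in production medium at full strength, with half the hydrolysate, and with 2 g/L yeast extract added. Use washed cells at a starting OD of about 1 and follow them for 72 hours.

Growth in minimal medium and diluted hydrolysate points to inhibitor sensitivity. Failure in minimal medium with rescue by yeast extract suggests an auxotrophy, which you can narrow down with casamino acids versus vitamins. A long lag followed by normal growth calls for a preculture in 25 to 50% hydrolysate.

If you just need a production strain, carry on with the two good clones and check their titres. Also pick 20 to 30 more from hydrolysate agar and test them in liquid, since five is a small sample.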